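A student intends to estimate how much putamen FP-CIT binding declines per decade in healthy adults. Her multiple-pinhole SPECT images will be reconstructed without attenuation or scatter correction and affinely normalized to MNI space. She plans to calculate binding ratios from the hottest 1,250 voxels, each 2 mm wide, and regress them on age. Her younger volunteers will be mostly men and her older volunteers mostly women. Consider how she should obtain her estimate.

**1. What could distort her age slope?**

Fixed counts give smaller heads higher ratios. Women's heads are smaller on average, so her older volunteers' ratios could be raised, hiding some of the decline.

**2. How should she measure uptake instead?**

She should average the hottest round(1,250 × DET^0.6) voxels, where DET is the absolute determinant of the native-to-template affine in millimeters.

**3. What model should she then fit?**

Scaling removes only about half of the head-size trend, so she should regress the new ratios on age, sex and DET together, and report the age coefficient.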